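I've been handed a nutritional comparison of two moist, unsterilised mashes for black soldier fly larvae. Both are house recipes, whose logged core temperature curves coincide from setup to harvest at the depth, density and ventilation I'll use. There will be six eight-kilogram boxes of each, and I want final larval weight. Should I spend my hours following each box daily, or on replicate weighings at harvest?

Relying on the last day is risky when groups can part company and rejoin beforehand. Natural killer cells in blood cultures release fewer granules early under low oxygen, for instance, yet match controls after a week.

The rearing version is one feed overheating early while another warms late, so that a heat effect passes for a nutritional one. For that to happen, their temperature histories must differ. These mashes track each other throughout under my exact conditions, and that knowledge covers the middle days as well as the end. Whatever warming occurs is common to both.

I'll take the harvest option. I'll weigh several counted samples from each box, average within boxes, and compare the diets with six replicates apiece.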